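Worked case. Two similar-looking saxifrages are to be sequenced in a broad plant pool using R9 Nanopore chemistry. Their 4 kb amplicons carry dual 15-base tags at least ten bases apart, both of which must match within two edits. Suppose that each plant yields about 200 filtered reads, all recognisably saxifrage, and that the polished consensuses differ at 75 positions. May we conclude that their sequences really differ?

The samples are pooled and then separated by imperfectly read labels. Wherever that separation is too permissive, one sample acquires another's data, and an apparent difference can be manufactured. Indeed, 75 is close to the number of errors that a consensus of this length can carry when four edits are allowed, probably because taxa become mixed.

That explanation needs loose assignment, whereas these reads must match both tags within two edits. Their depth also exceeds the recommended 100. Under those conditions, expected error is around 0.1–0.2%, or four to eight positions per consensus. Even if the two sets of errors never coincided, they would account for only about sixteen differences.

The straightforward reading therefore stands. The plants differ at this locus, by a little under 2%, and the result can be reported as it is.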